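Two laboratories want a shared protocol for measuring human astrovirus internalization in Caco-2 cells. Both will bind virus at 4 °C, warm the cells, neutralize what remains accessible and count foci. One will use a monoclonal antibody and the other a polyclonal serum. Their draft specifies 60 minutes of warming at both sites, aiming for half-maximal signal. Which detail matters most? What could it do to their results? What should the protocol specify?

**Which detail matters most?** The antibodies differ. With one human astrovirus in these cells, half-escape takes roughly an hour with one monoclonal and twice that with one serum, both later than measured genome release.

**What could it do?** One site could sample well before its midpoint and wrongly report poorer uptake.

**What should be specified?** Each site should run its own warming curve, with and without antibody, confirming near-complete neutralization before warming. Each then interpolates between warmed samples below and above half-escape and adopts that time as its interval.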